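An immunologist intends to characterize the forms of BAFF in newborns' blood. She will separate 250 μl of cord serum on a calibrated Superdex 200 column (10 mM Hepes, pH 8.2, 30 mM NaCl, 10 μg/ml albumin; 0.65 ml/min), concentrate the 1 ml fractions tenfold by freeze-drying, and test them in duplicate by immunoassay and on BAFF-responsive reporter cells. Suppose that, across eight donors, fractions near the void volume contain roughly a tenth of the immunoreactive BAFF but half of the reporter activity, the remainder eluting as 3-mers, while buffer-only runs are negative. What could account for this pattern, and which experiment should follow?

The telling detail is the activity per unit of BAFF. A tenth of the immunoreactive protein supplies half the signal, making the large form roughly nine times as active as the 3-mers, if the immunoassay detects both equally. This suggests BAFF 60-mer, an assembly of twenty 3-mers of about 1 MDa, which would elute near the void volume and cluster receptors efficiently.

Since alkaline pH favours the 60-mer, could the pH 8.2 buffer have created it? Twenty 3-mers would have to find one another very early in the run, because the void volume emerges in roughly 12 minutes on a standard 24 ml column, and anything assembled along the way would elute later as a smear. Serum BAFF is only around a few ng/ml, or tens of picomolar as 3-mers, and the column dilutes it further. At that concentration, even pairwise association would typically take hours. The buffer can preserve existing 60-mers, but it is not a credible source of this peak.

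The likely explanation is therefore that cord serum contains a small pool of highly active BAFF oligomers, probably 60-mers, alongside a majority of less active 3-mers. The negative buffer runs show that the concentrated salts and albumin do not themselves trigger the reporter.

The next experiment should establish the identity of the large form, which Superdex 200 cannot size near its void volume. Pool the early fractions and run them on Superose 6 in the same buffer, using recombinant 60-mer and 3-mer as standards. Assay the resulting fractions after depletion with immobilized BAFF receptor-Fc or a control Fc protein. A 60-mer should coelute with the recombinant 60-mer, show similar activity per unit of BAFF, and be removed only by the receptor.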